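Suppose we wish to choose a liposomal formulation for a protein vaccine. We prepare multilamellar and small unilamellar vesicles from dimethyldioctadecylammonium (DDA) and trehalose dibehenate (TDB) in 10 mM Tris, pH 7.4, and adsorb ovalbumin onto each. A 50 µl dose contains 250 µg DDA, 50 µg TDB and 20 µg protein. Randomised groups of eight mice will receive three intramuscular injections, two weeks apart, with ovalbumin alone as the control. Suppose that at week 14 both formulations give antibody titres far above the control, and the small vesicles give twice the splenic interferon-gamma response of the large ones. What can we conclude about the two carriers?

Let's start with whether the antigen stays on the carrier, because if salt and serum proteins stripped it off quickly, we would really be comparing free ovalbumin beside two adjuvants. Ovalbumin has an isoelectric point near 4.5, so it is negative at pH 7.4, while DDA is permanently positive. We have 12.5 times as much DDA as protein by mass, or roughly 900 cationic lipids per protein molecule. Even with many buried in the inner layers, that favours binding through multiple contacts. These vesicles also tend to aggregate in tissue fluid and form a depot. We should expect some release, but undermining the comparison would take rapid, nearly complete loss, which is unlikely here.

Next, can we credit size itself? Making small vesicles also changes lamellarity and exposed surface, and adsorbing protein can cluster them, so their injected size may exceed their starting size. That limits our account of the mechanism, but these properties belong to the formulations we are choosing between, and the lipid and antigen doses are matched.

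So we can conclude that both formulations are effective adjuvants for antibody against ovalbumin, and that the small unilamellar preparation gives about twice the splenic interferon-gamma response at week 14, well after the last boost. If we want a Th1-type cellular response, we take the small vesicles forward. For antibody alone, the result supports either, and protection would need testing with the intended vaccine antigen.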